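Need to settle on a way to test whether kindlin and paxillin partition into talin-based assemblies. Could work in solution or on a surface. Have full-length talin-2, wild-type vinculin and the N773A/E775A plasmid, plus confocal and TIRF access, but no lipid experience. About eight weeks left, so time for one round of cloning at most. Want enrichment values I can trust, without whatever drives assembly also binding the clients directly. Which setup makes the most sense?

I'd use talin-2 and vinculin droplets in solution, imaged by confocal. This avoids learning lipid work, and PIP2 and integrin tails both bind kindlin. However, vinculin's tail can bind paxillin, so that result needs a vinculin-free comparison.

1. Spend your cloning round adding K944Q, R945Q and K1061Q to N773A/E775A. Your current mutant weakens only one of two head-tail contacts, and condensing closed talin-2 needs both disrupted.
2. Screen 1 to 6 µM of each protein in 50 mM KCl with 0.25% methylcellulose, on passivated glass. Confirm droplets first, since other buffers may behave differently.
3. Add each labelled client separately at about 100 nM, with GFP as an inert control.
4. Measure background-corrected inside/outside ratios in large droplets at one hour, checking bleed-through.
5. While cloning, pilot talin alone with 5 to 10% PEG. If it condenses, use that for paxillin, rechecking the GFP baseline.

Otherwise, test whether the new mutant binds your paxillin at assay concentrations.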